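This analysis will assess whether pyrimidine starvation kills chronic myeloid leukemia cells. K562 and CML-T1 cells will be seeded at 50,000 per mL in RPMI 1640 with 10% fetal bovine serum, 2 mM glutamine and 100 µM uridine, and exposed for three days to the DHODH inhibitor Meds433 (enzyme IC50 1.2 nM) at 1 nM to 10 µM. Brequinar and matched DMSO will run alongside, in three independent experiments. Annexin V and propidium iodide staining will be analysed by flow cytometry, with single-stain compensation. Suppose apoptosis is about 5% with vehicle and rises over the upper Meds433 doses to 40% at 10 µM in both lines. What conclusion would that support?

Let's draw the two routes to UMP. One is de novo synthesis, which needs DHODH. The other is salvage, in which cells import uridine and phosphorylate it, bypassing DHODH entirely. Our medium contains 100 µM uridine, a concentration routinely used to rescue cells from DHODH inhibitors. It is present in both vehicle and treated wells, but its effect does not cancel, because it specifically removes the shortage we are trying to create.

Could the cells use it up? We supply 100 nmol per mL. If they grow to roughly half a million per mL and each needs a few tens of femtomoles of pyrimidine, they consume roughly 10 to 20 nmol. Even allowing for some breakdown, exhaustion in three days is unlikely, as is defective salvage in both lines.

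What else distinguishes the treated wells? DMSO is matched, but 10 µM Meds433 is about 8,000 times its enzyme IC50. Serum binding and limited uptake can shift cellular potency considerably, so that ratio alone would not prove off-target toxicity. However, death appearing at the upper doses while the pathway is bypassed points strongly towards another action, such as a different target or broader mitochondrial toxicity. Brequinar should be largely rescued here. If it also kills at high doses, we still could not attribute that to starvation.

We could conclude that high concentrations of Meds433 raise apoptosis from about 5% to 40% despite abundant uridine, most likely through off-target toxicity. The result would not show that pyrimidine starvation kills these cells, nor would it rule that out. To test it, we should run both inhibitors with and without 100 µM uridine, ideally in dialysed serum. Death at lower doses that uridine prevents, supported by a fall and recovery in UTP and CTP, would indicate pyrimidine starvation. The present experiment supplies only the rescue arm.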